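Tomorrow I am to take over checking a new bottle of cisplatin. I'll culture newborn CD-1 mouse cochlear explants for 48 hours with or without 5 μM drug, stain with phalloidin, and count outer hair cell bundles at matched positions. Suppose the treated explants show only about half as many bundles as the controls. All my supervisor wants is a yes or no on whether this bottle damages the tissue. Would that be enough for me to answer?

Counting bundles is the usual approach, and its flaw is that it overstates intact cells. In these explants, this cisplatin treatment leaves somewhat under one outer hair cell in ten with a bundle but no detectable body. I would stain bodies too if I were judging a narrow difference or complete protection.

But I only need to know whether damage occurred. Losing half the bundles settles that, and excluding any that lack bodies would leave the treated tissue looking worse still. I'll count as planned and, with a loss that large, answer yes.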